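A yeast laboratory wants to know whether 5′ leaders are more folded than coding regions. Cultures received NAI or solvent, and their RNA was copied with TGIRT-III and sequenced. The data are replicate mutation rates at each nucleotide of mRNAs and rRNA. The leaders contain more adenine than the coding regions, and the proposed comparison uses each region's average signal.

A mutation above background requires two events: an adduct forms, and the enzyme misreads it. The increase is therefore approximately

d = treated rate − control rate ≈ f × m × c,

where f represents flexibility, m is the modification probability for a flexible base, and c is the probability of conversion into a mutation.

Shared normalization divides every d by one constant, leaving differences in m × c between bases intact. Although adenine responds strongly in many protocols, it can be weakest with NAI and TGIRT-III. Adenine-rich leaders would then average lower at equal flexibility, however many positions were averaged. Mutation rates cannot reveal whether m or c is responsible.

This expectation rests on narrow evidence, so measure the gap while holding f roughly constant. Take accessible, unpaired rRNA positions with at least 1,000 reads in both libraries, and calculate for each replicate

R = mean d at adenines / mean d at other bases.

An R well below one implicates the assay. Repeat the regional comparison without adenines, and call leaders more folded only if the difference survives.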